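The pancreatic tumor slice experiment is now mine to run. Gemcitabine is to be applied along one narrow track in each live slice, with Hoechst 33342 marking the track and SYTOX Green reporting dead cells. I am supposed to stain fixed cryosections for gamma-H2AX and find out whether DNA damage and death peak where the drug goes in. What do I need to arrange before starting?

Above all, I need the microscope before the first PBS rinse of the sections. That rinse would spread both dyes through all the nuclei, leaving neither pattern readable.

So I'll count SYTOX Green cells while the slice is alive and whole. Once it is sectioned, I'll photograph the Hoechst track and tissue border dry, and only then stain. Pairing the images by their borders is feasible, although I can't assume a particular accuracy. I'll keep gamma-H2AX out of the alignment and measure damage outward from the dry track's midpoint.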